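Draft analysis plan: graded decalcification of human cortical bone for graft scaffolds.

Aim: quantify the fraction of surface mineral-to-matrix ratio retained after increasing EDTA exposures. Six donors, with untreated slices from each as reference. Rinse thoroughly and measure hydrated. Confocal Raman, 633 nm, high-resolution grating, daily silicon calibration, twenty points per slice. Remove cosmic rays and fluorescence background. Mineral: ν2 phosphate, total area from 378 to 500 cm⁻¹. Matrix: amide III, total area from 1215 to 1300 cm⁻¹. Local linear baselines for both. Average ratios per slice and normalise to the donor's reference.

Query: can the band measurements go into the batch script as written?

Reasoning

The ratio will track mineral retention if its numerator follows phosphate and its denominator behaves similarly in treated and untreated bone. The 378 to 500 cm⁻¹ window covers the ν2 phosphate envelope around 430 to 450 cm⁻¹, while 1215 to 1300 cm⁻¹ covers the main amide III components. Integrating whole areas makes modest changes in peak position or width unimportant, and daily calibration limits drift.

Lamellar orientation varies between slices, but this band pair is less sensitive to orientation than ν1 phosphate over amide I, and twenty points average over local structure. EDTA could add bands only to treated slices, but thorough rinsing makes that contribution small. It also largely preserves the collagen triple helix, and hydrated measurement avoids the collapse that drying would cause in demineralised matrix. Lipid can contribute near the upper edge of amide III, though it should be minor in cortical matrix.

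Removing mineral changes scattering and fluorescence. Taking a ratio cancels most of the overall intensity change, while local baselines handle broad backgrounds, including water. But would the numerator reach zero without mineral? The window starts well below the phosphate peaks, and any collagen band there survives both EDTA and a linear baseline. Its share would grow as mineral leaves, so donor normalisation cannot cancel it. Fully decalcified scaffolds could appear to retain mineral.

The position and remedy are experimental findings, on limited evidence: bone matrix has a shoulder near 393 cm⁻¹, spanning roughly 380 to 410. The mineral measurement should therefore change before scripting. Anchor the baseline near 375 and 500 cm⁻¹, off the shoulder, and fit five non-negative Gaussians. Hold one within 388 to 397, and start four phosphate components near 420, 430, 450 and 460, with widths limited to keep them off the shoulder. Count only those four as mineral.

First run this on a slice decalcified until the 960 cm⁻¹ peak disappears. A sum near zero supports the fit. An appreciable sum reveals further matrix signal beneath the phosphate, which can be estimated by scaling that spectrum to each sample's amide III.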